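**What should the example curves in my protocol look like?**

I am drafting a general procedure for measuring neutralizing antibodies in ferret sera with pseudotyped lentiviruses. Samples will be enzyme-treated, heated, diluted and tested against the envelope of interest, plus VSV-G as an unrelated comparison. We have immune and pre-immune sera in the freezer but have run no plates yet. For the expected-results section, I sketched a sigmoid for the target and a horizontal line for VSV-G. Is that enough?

**Best answer:** Don't promise that horizontal line. With ferret samples, VSV-G infectivity may sag where serum is concentrated and recover as it is diluted. This nonspecific neutralization can survive both heat and receptor-destroying enzyme, so someone following your sketch could reject a perfectly sound run.

Name RdPro, an RD114 derivative, as your provisional control, and draw the figure after a trial run:

1. Thaw several immune and pre-immune sera and treat them as the procedure specifies.
2. Test both envelopes from the lowest dilution to the highest, with your intended backbone and cell line.
3. Plot 100 × (S − B)/(N − B) for each, where S is signal with serum, N is signal without it, and B is background.
4. Approve a control whose curve is level at about 100%, taking the allowable deviation from replicate N wells.

Little has been documented about the dip's depth or dilution range, so use your measurements for both, and verify RdPro as well. Require a new check for each serum species or treatment. A mouse version could start with either envelope.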